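A faint diffraction line from a motor-coated microtubule might persuade you that few motors are bound. But in electron microscope images, that line comes from regular spacing, so the motors must sit still as well as stick. A wobbly mutant can cover the filament and yet appear sparse.

Immunologists can be similarly misled when they look for tumour-killing T cells by asking which ones multiply on meeting the tumour. Some kill without measurably dividing, possibly because the tumour gives too little of the further stimulation that division takes. Both tests demand something beyond the property sought, and both lose true positives.

Now for a problem in planning.

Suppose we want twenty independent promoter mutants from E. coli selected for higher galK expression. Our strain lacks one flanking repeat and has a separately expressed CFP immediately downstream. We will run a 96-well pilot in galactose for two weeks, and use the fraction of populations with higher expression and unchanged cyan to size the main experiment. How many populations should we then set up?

Before dividing twenty by that fraction, ask what it counts. Amplifying galK corresponds to binding or killing. Carrying CFP along corresponds to sitting still or dividing: the signal depends on it, but success doesn't. Duplications that omit CFP will inflate our apparent yield of promoter mutants, and we will set up too few populations. A larger pilot would only make the wrong estimate more precise.

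What the analogies can't tell you is that duplications persist after a repeat is removed. They can outcompete promoter mutations and end even in a tiny gap between genes. A cyan increase supports amplification, but its absence cannot establish single copy. So take clones from the pilot promptly, before unselected growth collapses their arrays. Measure galK by qPCR against a distant single-copy locus and the ancestor, sequence their promoters, and confirm mutations by reconstruction. Then divide twenty by the fraction of populations yielding confirmed mutants, and add a margin for chance.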